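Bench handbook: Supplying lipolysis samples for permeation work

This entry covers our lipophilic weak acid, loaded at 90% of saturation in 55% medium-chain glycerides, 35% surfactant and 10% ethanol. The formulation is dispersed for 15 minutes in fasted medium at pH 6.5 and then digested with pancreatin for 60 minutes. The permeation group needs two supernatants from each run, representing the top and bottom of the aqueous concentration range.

1. Draw the high sample immediately before pancreatin goes in, because drug in fine droplets still counts as aqueous.
2. Draw the low sample about 5 minutes into digestion, when dense oil and precipitate can hold much of the drug. Some later returns, so the endpoint can hide this trough.
3. Inhibit lipase at once, because the composition is changing quickly.
4. Centrifuge both identically, and avoid the drug-rich oil above the pellet.
5. Confirm the order by assay, because evidence for this timing is limited. If the values are close, run a time course.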